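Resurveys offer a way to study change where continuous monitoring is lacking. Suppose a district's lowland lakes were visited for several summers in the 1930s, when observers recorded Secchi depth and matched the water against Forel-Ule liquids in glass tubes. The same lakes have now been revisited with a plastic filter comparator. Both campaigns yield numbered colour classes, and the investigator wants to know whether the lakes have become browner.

Before pairing old and new readings, confirm that each survey year contains classes of 12 or more in turbid water. The scale combines Forel's blue-to-green classes (1-11) with Ule's yellowish-to-brown classes (12-21). Observers equipped only with the former could not record brown, and may never have mentioned it. A paired test would then mistake a wider scale for browner lakes, although every entry looks legitimate.

Select visits with Secchi depths of about 2 m or less, adjusting this rough cutoff to where Ule classes are common today. Multiply each old year's number of such visits by the fraction of comparable modern visits reaching 12. If many high readings are expected and almost none appear, treat that year as probably capped. Crowding at 11 or surplus blanks adds support, although green blooms can also be turbid without reaching 12.

Exclude capped periods entirely, since removing only turbid visits favours clear lakes. If that eliminates the old campaign, compare Secchi depths instead, bearing in mind that whole-metre readings can conceal change in murky lakes.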